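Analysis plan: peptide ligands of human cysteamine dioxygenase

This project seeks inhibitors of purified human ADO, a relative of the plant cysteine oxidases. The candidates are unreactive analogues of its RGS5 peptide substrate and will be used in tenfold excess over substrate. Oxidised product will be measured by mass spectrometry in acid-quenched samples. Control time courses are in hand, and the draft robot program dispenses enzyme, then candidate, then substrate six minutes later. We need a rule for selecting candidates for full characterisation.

The dispensing order will be settled before any hits are called. In the plant enzyme PCO4, prior exposure to unreactive substrate mimics can increase rates several-fold and make an inhibitor appear to activate. Equally aged vehicle wells lack that exposure and cannot correct it. The evidence comes from one enzyme, so we will check ADO directly.

A few candidates will be tested both premixed with substrate and preincubated with enzyme for six minutes, at identical final concentrations. Each arrangement will have vehicle and unrelated-peptide controls. Linear ranges will be chosen individually, since faster reactions exhaust substrate earlier. Within each arrangement, we will compute R = candidate rate / vehicle rate.

If the orders agree, the draft program may stand. Otherwise, simultaneous addition will be the primary screen, with preincubation reported separately. Hits must have R below one by more than control scatter and show a dose-response in the same order.

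A lower R after preincubation will suggest slow inhibition. A higher R, exceeding the unrelated-peptide effect, will suggest priming. Absolute rates from freshly diluted enzyme will help distinguish priming from protection against activity loss.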